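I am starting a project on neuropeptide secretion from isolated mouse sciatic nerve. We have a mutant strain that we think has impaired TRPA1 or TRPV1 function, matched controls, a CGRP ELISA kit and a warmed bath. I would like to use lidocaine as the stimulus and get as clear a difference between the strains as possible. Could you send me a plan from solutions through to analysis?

The clearest difference will come from a stimulus whose effect depends on the channels, so use 10 mM lidocaine. Normal nerves respond strongly to it, those lacking either channel retain under a tenth of the response, and those lacking both give essentially nothing.

Going up to 30 mM spoils this from both sides. Normal nerves release less, while deficient ones begin releasing through a channel-independent mechanism that relies partly on internal calcium stores. Even a double knockout can then pass for wild type.

1. Make synthetic interstitial fluid (SIF) with 1.5 mM calcium and bubble it with carbogen.
2. Add lidocaine hydrochloride to a portion of it, at 2.89 mg/mL if your bottle says monohydrate or 2.71 mg/mL if it says anhydrous. Bring the pH to 7.4.
3. Rest the dissected nerves in SIF at 32°C for 30 minutes.
4. Move each through four five-minute baths at that temperature. The first two hold SIF, the third holds lidocaine and the last holds SIF. Keep the fluid from each.
5. Retire the nerve afterwards, since a second response may be desensitised.
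6. Assay the fluids for CGRP. Evoked release is the third bath's value minus the second's.
7. Compare the strains with a Mann–Whitney test. About eight nerves per group is customary.

If animals are limited, commit them all to 10 mM. If you have extra tissue, check that the solution fails to stimulate double-knockout nerves, or that release disappears in calcium-free SIF.

A moderate reduction would fit partial impairment. Almost total loss would not tell you whether one channel or both are faulty, because their contributions do not add up separately. The supporting evidence is confined to five-minute exposures at two concentrations, so repeat the specificity check if you change either the dose or the timing.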